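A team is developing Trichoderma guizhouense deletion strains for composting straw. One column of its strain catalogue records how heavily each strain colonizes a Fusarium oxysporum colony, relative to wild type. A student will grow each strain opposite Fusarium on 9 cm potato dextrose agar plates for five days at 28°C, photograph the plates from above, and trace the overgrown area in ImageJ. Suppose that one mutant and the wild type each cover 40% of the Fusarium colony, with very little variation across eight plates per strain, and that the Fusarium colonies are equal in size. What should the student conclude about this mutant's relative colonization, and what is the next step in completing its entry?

Start with what the tracing measures. A photograph from above shows where Trichoderma has reached, and the outline counts every point inside it equally. The catalogue asks how heavily the colony is colonized, which also depends on how much Trichoderma is present within that outline. A thin web of hyphae and a thick mat can both cover 40%.

Some ordinary worries can be set aside. The Fusarium colonies are equal in size, so the percentages share a denominator. Eight closely agreeing plates make it unlikely that noise hides a large difference in area. Neither strain is near full coverage, so the measurement has not hit its ceiling. All of this supports equal spread at day five, but repeating an outline precisely tells us nothing more about what lies inside it.

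Could density really differ while spread stays the same? It could, because advancing at the edge, branching behind it and making aerial hyphae are partly separate processes, and a deletion can affect one while sparing another. Nothing here shows that this has happened, but the tracing would miss it. Judging by colour would not settle things, since green mostly reflects spores, and weighing would lump the two fungi together.

We therefore need a measurement that counts only Trichoderma. Quantitative PCR of a species-specific, single-copy gene retained in both strains gives a reasonable proxy for its amount, although spores contribute too. Sampling the whole Fusarium colony captures both spread and density. Dividing by Fusarium DNA could mislead, because killing the host would raise the ratio without adding any Trichoderma.

Record relative area covered as 1.0, and leave relative colonization unfilled. I am confident about equal coverage, but unequal density remains an untested risk. Next, excise the whole Fusarium colony from each day-five plate, measure Trichoderma genome copies per colony by species-specific quantitative PCR, and enter the mutant's value divided by the wild type's.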